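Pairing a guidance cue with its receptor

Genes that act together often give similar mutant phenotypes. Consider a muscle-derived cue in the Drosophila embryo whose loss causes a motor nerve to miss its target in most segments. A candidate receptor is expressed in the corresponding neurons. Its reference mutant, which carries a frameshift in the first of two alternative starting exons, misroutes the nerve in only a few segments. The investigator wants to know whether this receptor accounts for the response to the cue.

The comparison is informative only if the mutant lacks the receptor. Here, transcripts from the second starting exon bypass the lesion and may supply enough protein to guide most nerves. Rejecting the candidate would be premature. Enhancement in a double mutant would also be ambiguous, since partial alleles are sensitive to losses in both shared and parallel pathways.

Begin by blotting embryos at the stage of axon outgrowth, using an antibody that recognizes both isoforms, with wild type and any established null as controls. Unless this settles protein absence, take the decisive step: delete the coding region or disrupt an essential common exon, and verify that no protein remains.

Score the new allele beside the reference allele, the cue null and wild type, measuring both the frequency and extent of misrouting. Confirm with a second axon label and with rescue.

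Equal defects in the two nulls remove the reason to invoke redundancy. They support a common pathway, but leave binding and co-receptors untested. A persisting difference warrants testing other receptors in combination with the new allele.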